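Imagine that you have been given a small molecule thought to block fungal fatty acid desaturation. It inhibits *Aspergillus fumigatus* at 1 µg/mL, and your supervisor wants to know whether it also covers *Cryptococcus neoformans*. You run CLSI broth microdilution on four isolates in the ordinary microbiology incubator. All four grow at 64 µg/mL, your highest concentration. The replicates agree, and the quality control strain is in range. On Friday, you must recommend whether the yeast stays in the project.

Before you answer, think about what gas those cells were growing in. Room air holds about 0.04% CO2, while tissue holds about 5%. At the higher level, *Cryptococcus* remodels its membranes and becomes more susceptible to triazoles. A desaturation inhibitor can likewise seem useless in air and still stop growth in CO2. Your replicates and controls could never warn you, because they all shared the same air.

So repeat the test in both atmospheres. Make two identical plates in RPMI 1640 with 165 mM MOPS at pH 7, using twofold dilutions from 0.125 to 64 µg/mL if the compound stays dissolved. Leave out serum and Tween 80, since they supply fatty acids, and include fluconazole as a comparator. From one suspension per isolate, inoculate both plates to 1,000 cells/mL in 200 µL per well. Cover them with gas-permeable membranes.

Now comes the essential step. One plate goes into air and the other into 5% CO2, each for 72 hours at 35°C. Check that setting, because CO2 incubators are usually left at 37°C.

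Read the minimum inhibitory concentration, or MIC, as the lowest concentration with no visible growth, against drug-free wells from the same atmosphere. CO2 slows some isolates, so make sure those wells grew properly and the pH held. Then divide the air MIC by the CO2 MIC. Believe a reproducible ratio of four or more. If the air value is off scale, your ratio is a lower bound.

Report both values with their conditions. Keep the yeast if its CO2 MIC approaches your *Aspergillus* value, and deprioritize it if both plates are negative. If Friday comes first, say that the question remains open.

Beyond the triazoles, this effect rests on one compound. The membrane explanation is unproven, and benefit in cryptococcal infection is untested, so measure the shift for every new molecule.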